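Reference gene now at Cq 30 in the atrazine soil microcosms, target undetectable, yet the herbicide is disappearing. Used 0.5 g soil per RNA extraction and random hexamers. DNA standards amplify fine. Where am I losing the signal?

Most likely you're losing it at extraction or reverse transcription, which DNA standards don't test. With the reference at Cq 30, a rarer transcript could easily be undetectable.

1. Humic inhibition is my first bet. Reverse transcribe neat and tenfold diluted RNA. A shift well under 3.3 cycles means you need an inhibitor removal column.
2. Recovery may be poor, especially from clay. If dilution behaves normally, extract 2 g with RNeasy PowerSoil Total RNA, elute small and try gene-specific priming. Include a known good RNA to check the RT.
3. You may have the wrong gene or time. Test soil DNA for both atzA and trzN, and sample while atrazine is falling fastest.

If transcripts stay undetectable, track gene copies instead, with a sterile soil control to exclude sorption and chemical loss.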